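A surface chemist who has verified a thin carbon coating naturally assumes that droplets deposited afterwards rest on carbon. Yet large doses of ionic liquid can push the coating aside, leaving droplets on bare support. An attachment that passes inspection can still fail during the experiment.

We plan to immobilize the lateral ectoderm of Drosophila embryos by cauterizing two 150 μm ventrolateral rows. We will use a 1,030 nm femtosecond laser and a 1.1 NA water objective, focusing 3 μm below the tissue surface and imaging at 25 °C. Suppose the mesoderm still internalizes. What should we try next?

These rows also face a load only after preparation, when a weak bond can yield unnoticed. The anchor corresponds to the coating, and the mesoderm's pull to the liquid. If the ectoderm breaks free, its movement will wrongly seem unnecessary.

The chemist can use less liquid, but we need a stronger bond. Anchors made 2–5 μm deep resist and then detach. Those made where epithelium meets vitelline membrane last through invagination, presumably because the two fuse.

1. Focus at that interface, following its curve along each row.
2. Use 40 ms exposures with about 200 mW at the back aperture.
3. Follow both rows by kymograph throughout invagination, counting each as anchored only until it resumes ventral movement.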